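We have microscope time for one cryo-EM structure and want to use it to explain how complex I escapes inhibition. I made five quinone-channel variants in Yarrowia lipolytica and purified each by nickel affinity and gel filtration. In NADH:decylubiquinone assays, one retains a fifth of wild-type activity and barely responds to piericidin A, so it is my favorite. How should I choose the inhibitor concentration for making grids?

First establish that your favorite turns over at all. The alternative NADH dehydrogenase NDH2 can survive both columns in varying amounts and ignores piericidin, so a dead variant can look active and resistant.

Reassay all five and wild type with 200 µM deamino-NADH, which NDH2 essentially cannot use, with and without 1 µM piericidin. A rate that is unaffected by inhibitor and matches inhibited wild type is background, so do not normalize it to enzyme content. Pursue resistance only if the inhibited rate clearly exceeds that baseline, then titrate piericidin using deamino-NADH to guide your grid conditions.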